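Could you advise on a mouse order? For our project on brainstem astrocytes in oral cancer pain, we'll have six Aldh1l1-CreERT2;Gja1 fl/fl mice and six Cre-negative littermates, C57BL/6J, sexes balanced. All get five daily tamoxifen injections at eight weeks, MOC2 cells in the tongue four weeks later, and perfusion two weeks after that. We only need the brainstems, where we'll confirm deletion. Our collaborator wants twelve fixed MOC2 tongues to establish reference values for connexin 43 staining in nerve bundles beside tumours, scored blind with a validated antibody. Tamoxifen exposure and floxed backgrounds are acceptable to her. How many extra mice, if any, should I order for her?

Your twelve mice will leave twelve spare tumour-bearing tongues, so the question is whether all of them can serve as reference tissue. Sharing is practical, since removing the tongue costs you no brainstem and perfusion should suit her staining if you use a fixative her antibody tolerates. Tamoxifen and the floxed allele are also settled, because she accepts both. That makes the six Cre-negative tongues suitable.

The other six differ in a way she has not signed up to, as they carry an induced deletion of Gja1, which encodes the very protein she is measuring. That might be harmless if recombination stayed within brain astrocytes. However, tamoxifen acts throughout the body, and Aldh1l1 is not exclusive to the central nervous system. The driver can be active in peripheral glia, including satellite cells in sensory ganglia, and I would not assume that it spares the Schwann cells of tongue nerves, particularly those reacting to a tumour. Six weeks is ample for connexin 43 to disappear from any cell that recombines.

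Much of her signal may come from perineurial cells that are unaffected, so those tongues could turn out normal. But confirming deletion in the brainstem says nothing about the tongue, and blind scoring with a validated antibody would faithfully record any real loss as part of her normal range. Comparing six against six would also be too weak to establish equivalence. Altered pain and feeding could affect the tumours too, although that is a more remote concern than losing the antigen itself.

I would order six extra mice, three of each sex, ideally Cre-negative floxed animals from the same colony, and give them the same tamoxifen, MOC2 and perfusion schedule alongside yours. With your six controls, they make her twelve. Keep the Cre-positive tongues out of her reference set. Peripheral deletion is a risk that I cannot confirm in those bundles, but I am confident it is plausible enough to justify six animals.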